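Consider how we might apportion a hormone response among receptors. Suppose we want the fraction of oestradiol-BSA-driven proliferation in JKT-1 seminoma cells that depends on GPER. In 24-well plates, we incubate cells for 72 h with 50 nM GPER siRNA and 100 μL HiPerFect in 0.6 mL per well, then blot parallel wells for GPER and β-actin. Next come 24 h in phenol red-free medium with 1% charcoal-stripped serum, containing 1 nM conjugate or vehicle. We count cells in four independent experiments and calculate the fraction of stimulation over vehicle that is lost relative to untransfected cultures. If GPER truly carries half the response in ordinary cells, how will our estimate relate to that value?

At first sight, we should recover about one half. If the conjugate raises cell number by 40% in untransfected cultures and by 20% after knockdown, half the stimulation has been lost. Incomplete silencing would leave some GPER signalling and make our estimate somewhat low.

That calculation, however, assigns to GPER every difference between transfected and untransfected cells, so we must ask whether transfection itself could alter the response. At a gentle dose the effect might be small. But a 24-well transfection normally takes roughly 3 to 6 μL of HiPerFect, and we are using 100 μL, around twenty to thirty times as much and a sixth of the culture volume. Three days in that much cationic lipid is very likely to damage membranes, kill many cells and leave the survivors stressed. We then ask those cells to respond to a membrane-initiated growth signal in low serum, and compare them with cultures spared the whole ordeal.

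Expressing each response relative to its own vehicle allows for fewer starting cells, but not for a reduced ability to respond. If injury halved the remaining GPER-independent stimulation in our example, from 20% to 10%, we would attribute three quarters of the response to GPER. If it stopped growth, we would attribute all of it. The blot cannot separate these possibilities, because a fall in GPER relative to β-actin says nothing about whether other pathways still work, and four experiments simply repeat the bias.

To isolate the receptor's share, we need to titrate the reagent down to a few microlitres, confirm viability and knockdown, and compare against identically treated cells given non-targeting siRNA. As the experiment stands, our estimate will most likely exceed one half, possibly approaching the whole response, if enough cells survive to give a meaningful figure at all.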